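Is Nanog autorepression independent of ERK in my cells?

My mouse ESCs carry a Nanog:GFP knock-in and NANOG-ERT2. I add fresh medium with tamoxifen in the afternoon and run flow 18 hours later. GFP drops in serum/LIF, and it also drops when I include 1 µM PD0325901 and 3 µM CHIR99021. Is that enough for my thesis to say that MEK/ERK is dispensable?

Not yet. Repeat it with the CHIR left out. In 2i, pERK is undetectable for about 4 hours, but CHIR promotes its return from around hour 8, whether or not you activate NANOG. ERK could have been signalling for over half your assay. PD alone in serum/LIF keeps it suppressed, and you should expect autorepression to disappear there.

Grow cells for two passages in serum/LIF with neither drug, each singly, and both. Split every culture into wells with and without tamoxifen, because the inhibitors shift baseline Nanog. Subtract background from the GFP medians and calculate 1 − (induced/uninduced) for three or more biological replicates. Verify NANOG activation too, since weak induction also gives little repression.

This may not hold in every lab, so compare PD and 2i on one pERK/total ERK blot, sampling 1, 4, 8, 12, 16 and 24 hours after feeding.

Repression that vanishes under lasting suppression but remains where pERK recovers supports dependence. To test directly whether residual ERK explains your result, keep CHIR, remove the rebound with extra PD, and see whether repression goes too.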